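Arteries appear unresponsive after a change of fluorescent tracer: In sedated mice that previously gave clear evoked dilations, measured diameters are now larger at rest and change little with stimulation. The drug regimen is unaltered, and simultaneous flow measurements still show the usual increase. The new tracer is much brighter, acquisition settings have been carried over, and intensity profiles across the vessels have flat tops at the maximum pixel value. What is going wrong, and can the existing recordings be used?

The images are saturated. Clipping removes the true peak of each profile, so the calculated half maximum falls too low on its flanks and the vessel measures too wide. The apparent edge then lies in blur and scattered light, where it can track the wall poorly, and the inflated baseline further shrinks percentage changes. The normal flow response suggests that the arteries still dilate.

Treat the clipped diameters as unreliable. Rescaling cannot restore lost intensities, and no single correction factor will work, because the error varies with brightness and vessel size. The flow data remain usable if they were acquired independently or are otherwise unaffected.

To salvage what you can and fix the next session:

1. Check the raw files. If clipping arose only during export or 8-bit conversion, simply reanalyse the originals.

2. Look for segments that stay unsaturated throughout each trial, or an unsaturated second channel. Fitting the unclipped flanks may indicate timing and direction, but I would not trust amplitudes without validation against good recordings that you have artificially clipped.

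3. Reduce excitation or exposure, then gain if necessary, until the brightest vessels reach about 60 to 70% of the detector range. Set this just after injection, when the plasma is brightest, and leave headroom because dilating vessels can brighten. Use less tracer next time if needed.

4. Confirm the diagnosis by recording the same artery at the old and new settings in one mouse. Resting diameter should fall and the evoked dilation should return within that session.

If unsaturated vessels still look wide and unresponsive, check for tracer leakage blurring the wall, and compare with the previous tracer at the same injection volume.

Do not pool the clipped measurements with earlier data, and add an automatic saturated-pixel count to your acquisition checks so that this is caught while the mouse is still on the rig.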